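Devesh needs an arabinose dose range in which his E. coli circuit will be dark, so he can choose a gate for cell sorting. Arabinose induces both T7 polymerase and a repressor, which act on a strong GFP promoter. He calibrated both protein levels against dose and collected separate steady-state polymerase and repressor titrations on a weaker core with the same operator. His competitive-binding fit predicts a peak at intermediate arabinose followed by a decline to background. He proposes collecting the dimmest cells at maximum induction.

That gate could discard correctly working cells. Repressed T7 promoters retain a leak proportional to polymerase level T divided by the core's activation constant K_A. Once repression is saturated, more arabinose still adds polymerase, so fluorescence can climb again. Devesh's model cannot show this, and neither could one with a constant floor.

He should refit with x = T/K_A and repressor level R:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The unrepressed titration determines background β, maximum α, the weaker core's K_A and the exponent m, which should stay free. The repressor titration determines K_R and n, and its plateau gives δ = (floor − β)/x. He should confirm that repressor was still increasing along that plateau. The δx term stays outside the fraction because leak keeps growing after activation saturates.

Since the operator is unchanged, the strong core needs only its own K_A, measured unrepressed at subsaturating polymerase. He can then calculate G at each dose and locate the trough after the peak. Transfer across polymerase levels is less well tested than across cores, so he should measure the trough and the highest dose before fixing his gate.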